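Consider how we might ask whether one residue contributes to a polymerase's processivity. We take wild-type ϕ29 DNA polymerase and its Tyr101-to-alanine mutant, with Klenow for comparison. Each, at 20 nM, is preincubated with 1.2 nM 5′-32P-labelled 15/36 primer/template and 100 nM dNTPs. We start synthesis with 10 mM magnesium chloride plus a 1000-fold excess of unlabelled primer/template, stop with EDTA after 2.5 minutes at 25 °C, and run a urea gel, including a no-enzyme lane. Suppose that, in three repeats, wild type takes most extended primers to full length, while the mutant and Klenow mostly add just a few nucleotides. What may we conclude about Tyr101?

Processivity is the number of nucleotides a polymerase adds before it lets go of its DNA. During preincubation, the enzyme binds the labelled primer/template but cannot extend it without magnesium. When we add magnesium together with unlabelled DNA, the bound enzyme starts copying, and any enzyme that is free or later dissociates is captured by DNA we cannot see. Each labelled product should therefore record one binding event, up to the 21 nucleotides that the template allows.

We might wonder whether the trap leaks, letting wild type reach full length through several rounds of binding. The amounts make this unlikely. We have 1.2 μM unlabelled DNA, a 60-fold excess over enzyme, and a released polymerase has only about one chance in a thousand of choosing a labelled molecule at each rebinding. Klenow gives us a practical check: it dissociates readily, and its products stay short under the same conditions, whereas substantial rebinding would lengthen them. A leak would also lengthen the mutant's products, so it would tend to hide the defect we see. We can take the lanes as reflecting essentially single binding events.

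The no-enzyme lane marks the unextended primer. The short products above that position tell us that the mutant can bind DNA and add nucleotides, but usually fails to get far in one encounter. Wild type, given the same substrate, nucleotides and time, usually reaches the end, and the difference holds across three repeats.

We may conclude that Tyr101 contributes to processive synthesis by ϕ29 DNA polymerase. Replacing it with alanine reduces a typical run from at least 21 nucleotides to just a few under these conditions, so that the enzyme behaves much like Klenow.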